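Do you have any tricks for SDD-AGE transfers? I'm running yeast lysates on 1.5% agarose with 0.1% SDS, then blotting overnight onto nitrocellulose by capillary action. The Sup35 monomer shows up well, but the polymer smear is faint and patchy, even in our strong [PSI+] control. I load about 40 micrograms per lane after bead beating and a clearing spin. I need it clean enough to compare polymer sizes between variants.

My best bet is that you're losing polymers before the gel, with uneven transfer explaining the patchiness.

1. Clear gently, at about 2,000 g for two minutes, because hard spins pellet polymers. Keep lysates cold with protease inhibitors, and load 80 to 100 micrograms.
2. Incubate in 2% SDS sample buffer for ten minutes at room temperature. Strong [PSI+] should show little monomer, so plenty suggests overheating or prion loss.
3. Transfer in TBS with a thin gel, a tall dry stack and a light weight. Roll out bubbles and stop the wick touching the stack.

To tell these apart, run uncleared, gently cleared and your usual lysate side by side, then stain with Ponceau. Blank patches implicate transfer, and vacuum blotting is the fallback. Compare variants on the same gel.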